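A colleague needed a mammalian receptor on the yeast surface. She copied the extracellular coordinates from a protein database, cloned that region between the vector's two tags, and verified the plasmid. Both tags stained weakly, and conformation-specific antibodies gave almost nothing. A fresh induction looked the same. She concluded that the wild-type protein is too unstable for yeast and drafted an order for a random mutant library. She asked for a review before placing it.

The usual approach is to clone everything labelled extracellular and blame any failure on the fold, but that label only says which side of the membrane a residue occupies. It may cover a short hydrophobic stretch between the domain and the membrane. Such a stretch can sharply reduce both tags and almost eliminate conformational staining. A native signal peptide left in the insert is similarly harmful. Her library could inherit the same handicap in nearly every clone.

She should first examine both ends against a known or predicted structure and mark hydrophobic segments outside the fold. Exon junctions offer candidate cut sites. She must keep structural cysteines and any segment belonging to the fold or a required epitope. The native signal peptide should go, since the vector has its own.

Next, she should build versions with and without each marked segment and run three independent inductions. Each needs staining for the N-terminal tag, the C-terminal tag and two conformational antibodies. A separate, well-displayed protein should set the voltages, because the long version may sit near background.

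She should then divide every geometric mean fluorescence by the corresponding value for the trimmed version. If both tags fall, display is worse. If antibody binding falls further, folding is probably worse too. If only the C-terminal tag falls, she should suspect truncation.

To validate the antibodies, she should heat displaying cells for ten minutes across roughly 45 to 75 °C, cool them and confirm that binding declines. The version with the best binding and display goes forward.

The library becomes appropriate if that version displays well but still binds poorly. She should mutagenize it at about three nucleotide changes per gene, sort on binding relative to display, and verify hits by an antibody withheld from sorting, heat denaturation and size-exclusion chromatography of the soluble protein.

The boundary effect is known from a single protein, and aggregation with intracellular retention is only its likely explanation. Her own comparison will show whether it applies.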